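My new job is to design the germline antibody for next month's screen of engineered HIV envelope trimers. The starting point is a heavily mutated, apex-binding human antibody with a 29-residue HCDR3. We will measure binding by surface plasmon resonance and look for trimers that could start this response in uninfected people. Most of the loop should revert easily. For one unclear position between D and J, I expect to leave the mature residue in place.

The unclear position sits in a junction, and every future vaccinee makes their own junctions. What I need is the residue most typical of their cells. At position 100p in PG9-like loops, that is neither the mature residue nor the D-encoded one. My antibody is different, so I should check before settling for either.

I'll get deep heavy-chain data from several unexposed donors, since these precursors can be rarer than one in a million sequences. After reverting the clearly templated residues, I'll write a pattern from the D motif to the loop's end, with fixed spacing and a wildcard at my position. Mutated D positions can match germline or mature residues, and the V-D junction stays unconstrained. Among 29-residue matches, each clonotype gets one vote per donor. The winner must hold with any donor removed, and I'll flag a near-tie as uncertain.

I can't claim this yields better immunogens, but it gives me a serviceable construct. I'll build with the winner and order assorted natural precursors too, because trimers that bind my construct could still miss them.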